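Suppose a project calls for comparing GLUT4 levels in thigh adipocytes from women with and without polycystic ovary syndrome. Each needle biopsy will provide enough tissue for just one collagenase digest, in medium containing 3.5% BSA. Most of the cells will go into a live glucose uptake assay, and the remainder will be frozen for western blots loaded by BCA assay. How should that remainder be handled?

Digests intended solely for lysis should be BSA-free throughout, with yield and integrity checked on first use. Here, retain BSA until omission is validated for the uptake assay.

1. Give the blot aliquot three extra PBS washes before freezing. This reduces albumin, but some can persist and count as sample, leaving ordinary-looking lanes short of cellular protein.
2. Run lysate next to 0.03–3 µg of purified BSA and image total protein, so that you have a scale for comparison.
3. Probe for GLUT4, including the standards, because certain antibodies give a false band near 60 kDa.
4. Probe a duplicate strip for BSA to estimate what remains. A separate strip avoids possible residual signal from reprobing.
5. If albumin is substantial, try more washing or actin normalization, though neither is a proven fix. If pure BSA gives a band near GLUT4, try a different primary or secondary.

Accept the protocol only when albumin is at most a few percent of the load and the standards give no GLUT4 signal.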